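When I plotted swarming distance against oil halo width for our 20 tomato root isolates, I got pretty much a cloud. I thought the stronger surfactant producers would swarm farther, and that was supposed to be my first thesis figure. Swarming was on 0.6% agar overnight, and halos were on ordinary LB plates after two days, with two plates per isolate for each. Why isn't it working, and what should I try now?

The cloud may well be real. Swarming also depends on flagella, growth rate and regulation, so surfactant output alone often won't predict it across unrelated isolates. Your assays also use different conditions, and two plates give a noisy estimate of swarming.

First plot replicate against replicate for each assay. If they disagree, standardize plate volume, drying time and inoculum density. Then repeat on three separate days with matching nutrients, temperature and timing. Check swimming on 0.3% agar to identify nonmotile isolates, and try 0.5% for swimmers that won't swarm.

Halos may also underrate isolates whose surfactant stays near the colony. To check, vortex each unsprayed colony in 500 µL water, match densities and put 20 µL on Parafilm beside water and 1% SDS controls. Plot swarming against drop width at one minute (wider means more active).

If the cloud persists, it still makes a good first figure, colored by genus if known. For a direct test, see whether adding a strong producer's filtered supernatant helps motile nonproducers swarm.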